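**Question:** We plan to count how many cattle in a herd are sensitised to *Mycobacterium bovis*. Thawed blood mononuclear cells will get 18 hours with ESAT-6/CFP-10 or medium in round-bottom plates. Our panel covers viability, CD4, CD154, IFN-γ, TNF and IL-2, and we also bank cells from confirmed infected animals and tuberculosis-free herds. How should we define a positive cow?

**Best answer:** You'll be classifying individuals by a small difference between two wells. If the marker is plentiful without antigen, subtraction removes its baseline but leaves its scatter, plus anything that stimulation induces non-specifically.

Your candidate for this is CD154. In human overnight assays it can flag many people who test negative for tuberculosis infection, while cytokines track infection tests much better. The cause is unknown and labs disagree, so in cattle I only suspect that it would inflate your count.

Define positives on CD4 cells making any of IFN-γ, TNF or IL-2, listing CD154-only cells separately. Compare each animal's wells by one-sided Fisher's exact test on cell counts, with Benjamini–Hochberg correction. Start from the human thresholds, requiring both a false discovery rate of at most 0.01 and at least three times background. Then check both readouts on your banked infected and tuberculosis-free animals, which a usable definition should separate.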